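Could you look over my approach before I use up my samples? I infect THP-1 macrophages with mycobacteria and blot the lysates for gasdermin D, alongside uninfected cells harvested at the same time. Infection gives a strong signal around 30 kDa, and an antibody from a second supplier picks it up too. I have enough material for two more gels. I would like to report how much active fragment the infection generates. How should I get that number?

First make a lysate known to contain the pore-forming fragment, and load it on the same gel as your samples. Give differentiated THP-1 cells 100 ng/mL LPS for four hours, followed by 20 µM nigericin for 30 minutes.

You need this because your signal may hide two gasdermin D species only 1–2 kDa apart, just one of which matches the canonical fragment. Both can bind two different antibodies, so your second antibody supports the protein's identity while leaving the fragment's identity open.

Load 20 µg per lane on a 12% Bis-Tris gel, give it a long run, and keep exposures short. Measure only the band level with the nigericin fragment. Expect the upper one, but let the alignment decide. Divide it by actin, then by the equivalent ratio for uninfected cells. If those are at background, simply report band/actin. Pooling the two species would double your estimate when they are equally intense.

List any other band as unassigned. Evidence for the doublet is limited, and the lower fragment's activity is unknown.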